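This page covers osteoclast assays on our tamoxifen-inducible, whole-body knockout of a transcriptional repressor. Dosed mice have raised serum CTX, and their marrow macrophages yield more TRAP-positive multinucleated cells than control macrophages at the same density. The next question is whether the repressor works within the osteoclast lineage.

1. Start again with tamoxifen-naive floxed mice, with and without CreERt2, because life in a mutant animal could explain the whole increase, even in defined medium.
2. Divide each macrophage preparation between vehicle and 4-hydroxytamoxifen (300 nM, 72 hours), so both halves share one past.
3. Verify deletion before adding RANKL, since leftover protein can conceal an effect.
4. Subtract the Cre-negative treatment difference in counts from the Cre-positive one to cancel drug effects.
5. Claim an intrinsic role only if the increase returns, as the original cultures cannot support one.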